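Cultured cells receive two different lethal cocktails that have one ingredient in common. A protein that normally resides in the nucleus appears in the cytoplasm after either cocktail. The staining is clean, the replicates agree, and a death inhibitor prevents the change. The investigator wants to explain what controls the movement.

**Do these observations establish a shared regulatory mechanism?**

They do not. General escape from dying nuclei can also be reproducible and prevented by blocking death.

**What should be measured next?**

Image a similarly sized nuclear relative alongside the target under both cocktails, with matched cells, labeling and times before rupture. One cocktail may act selectively while the other does not.

**Suppose the relative stays nuclear under the first cocktail but leaves under the second. What follows?**

The first releases the target selectively relative to that protein. The second causes release that is not target-specific, so it cannot corroborate a shared mechanism.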